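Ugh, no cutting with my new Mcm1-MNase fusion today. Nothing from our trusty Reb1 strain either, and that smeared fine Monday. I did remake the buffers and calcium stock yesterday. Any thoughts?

It's very likely one of yesterday's solutions, since Reb1 failed too. Today's run says nothing about your Mcm1 fusion, so hang on to it.

I'd suspect the calcium stock first, through a dilution slip, the wrong bottle or old calcium chloride that has taken up water. A 1 M stock is 1.47 g of the dihydrate in 10 ml, and you want about 2 mM in the reaction. Next is too much chelator in Buffer A, which normally has just 0.1 mM EGTA, so a tenfold or greater error eats up much or all of your calcium. Check that its pH is about 7.5 too. Third is digitonin that was left out or had precipitated, so warm the stock until clear and confirm 0.1% final.

The quickest test is to split one Reb1 culture four ways, crossing old and new buffer with old and new calcium, and run 0 and 5 minute samples on a gel. Borrow working solutions if Monday's are gone. If all four fail, replace the digitonin. If you'd rather just move on, remake everything from different stocks, adding spermidine, spermine and protease inhibitors on the day.

Once Reb1 smears again, repeat Mcm1 beside it and include a 10 to 15 minute point, as it may cut more slowly.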